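Does one buffer give every substrate a fair trial? In crude membranes, the vitamin K2 enzyme UBIAD1 uses short lipid donors faster when magnesium is added, but its long donor more slowly. The cause is unknown. A preference measured under one condition may thus belong partly to that condition.

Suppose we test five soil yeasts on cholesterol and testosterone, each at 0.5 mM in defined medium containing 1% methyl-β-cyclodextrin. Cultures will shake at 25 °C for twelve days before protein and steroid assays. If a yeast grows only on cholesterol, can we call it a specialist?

That label would rest on one formulation serving unlike pairings, and a poorly served pairing can look inactive. Like the magnesium supplement, cyclodextrin might favour one substrate, making the yeast's diet seem too narrow.

In bacteria, carrier needs are specific to each strain and steroid, and follow neither solubility nor growth on another steroid. Yeasts may behave similarly, so check before assigning the label.

1. Establish carrier tolerance on a known substrate.
2. Test each negative pair without carrier, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol. Titrating just one is insufficient, as they are not interchangeable.
3. Include steroid-free and uninoculated controls for each condition.
4. Accept reproducible net growth with removal in any condition. Otherwise, record "not detected" and the conditions tried.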